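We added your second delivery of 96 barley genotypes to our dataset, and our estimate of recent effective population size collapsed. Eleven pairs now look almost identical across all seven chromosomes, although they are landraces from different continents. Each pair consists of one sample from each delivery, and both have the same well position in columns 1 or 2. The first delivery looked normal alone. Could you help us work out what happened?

Those pairs are almost certainly the same DNA under two names. Matching well positions point to a handling or labelling error, possibly at our end, and duplicates create long shared segments that mimic a tiny recent population.

The likely causes, in order, are:

1. Columns 1 and 2 were loaded from the first plate, or heavily contaminated by it, during multichannel transfer. Excess heterozygosity in these inbred lines would suggest a mixture, while clean matches suggest substitution. Either needs fresh DNA.
2. A sample sheet or merge assigned old data to new names. If the pairs differ when called afresh from raw files, correcting the mapping fixes it.
3. If these were sequenced with reused indexes, old libraries or reads may have been included. Check the pooling records and run identifiers.

Start by comparing raw file identifiers and checksums, then calculate concordance and heterozygosity for all 16 positions, since the other five may be partial mixtures. Please send us those results, the pair IDs and both plate maps so we can compare them with our records.

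For now, exclude both columns of the second delivery, check the remaining 80 for duplicates and rerun your estimate, which should recover. Regenotyping the 16 and their first delivery counterparts from original seed would settle which identities are right.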